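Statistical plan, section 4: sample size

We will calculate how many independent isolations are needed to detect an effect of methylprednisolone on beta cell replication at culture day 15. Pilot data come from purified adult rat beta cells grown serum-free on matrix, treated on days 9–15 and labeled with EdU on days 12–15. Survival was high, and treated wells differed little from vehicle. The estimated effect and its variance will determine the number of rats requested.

Beta cells cultured this way can remain viable yet lose glucocorticoid responsiveness by day 6. The pilot therefore cannot establish that the drug is weak, and powering from it would spend animals on a schedule that replication cannot rescue.

We will repeat the pilot with dosing from day 1, never later than day 3, renewing drug and medium every three days. Labeling will stay on days 12–15 because uninterrupted treatment sustains recruitment that long. Sample size will be calculated from the new treated-minus-vehicle differences across isolations, and the main study will follow the same schedule.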